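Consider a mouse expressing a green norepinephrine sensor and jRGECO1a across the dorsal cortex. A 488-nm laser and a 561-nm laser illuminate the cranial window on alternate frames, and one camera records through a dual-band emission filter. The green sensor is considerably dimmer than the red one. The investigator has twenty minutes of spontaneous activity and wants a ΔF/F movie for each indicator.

Behind a dual-band filter, each frame collects fluorescence from everything its light source excites, so begin with the sources. A phosphor-converted 565-nm LED has a secondary peak near 425 nm that can pass its excitation filter and put green fluorescence into the red frames. Such a source calls for an added longpass filter. Here the source is a 561-nm laser, which has no violet peak and barely excites the green sensor. No extra filter is needed, and the usual one-way correction applies.

That correction is worth considering because blue light directly excites red indicators. Expect a few percent of the red fluorescence in the green frames, enough to matter beside a dim sensor.

1. Image purified green protein, purified red protein and a buffer blank with both lasers at several powers and exposures.

2. For each setting, calculate the energy E = power × exposure and the ratio R = E(off-peak)/E(on-peak). The off-peak wavelength is 488 nm for the red protein and 561 nm for the green.

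3. For each protein at each R, plot blank-subtracted off-peak fluorescence against on-peak fluorescence. The slope is the crosstalk ratio C. Read off C at the recording settings. C(green) should be close to zero.

4. Correct the intensities using F488(corrected) = F488 − C(red) × F561. This adds noise and ignores hemoglobin absorption, so omit it if the subtracted term is small relative to the green signal.

5. Compute ΔF/F = (F − F0)/F0 for each pixel, where F0 is its baseline. Use the corrected green intensities and the red intensities as recorded.

6. Repeat with several nearby values of C and inspect the cross-correlation between channels. A negative dip at zero lag suggests overcorrection. Do not force the correlation to zero, since norepinephrine and calcium can truly vary together. Confirm doubtful findings with a ligand-insensitive green sensor.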